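A hasty reader of a killer yeast plate records "no response" when there is no clearing, no death stain and no fall in colony count. Yet the cells may be elongating into a late white halo. All three scores measure injury, so all overlook a change of shape.

A similar overconfidence arises in naming bacteria from ribosomal sequences. Resampling the data and switching tree algorithms may keep returning one wrong genus, because each analysis uses the same faulty alignment. In both fields, several confirmations amount to little more than one.

**Worked case**

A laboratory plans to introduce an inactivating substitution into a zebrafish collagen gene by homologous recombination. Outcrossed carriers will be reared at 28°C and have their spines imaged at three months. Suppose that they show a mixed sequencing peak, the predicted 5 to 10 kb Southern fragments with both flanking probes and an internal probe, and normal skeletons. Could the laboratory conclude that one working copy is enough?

The conclusion requires a count, but every genotyping test here records only which local sequences are present. Tests that ignore the same property will agree whatever its value.

Copy number is overlooked here as shape is on the yeast plate, and the assumption of one copy per chromosome goes as untested as the alignment. In mice, targeting can generate a tandem duplication extending past the restriction sites, with a normal copy beside the mutant. Should this occur in fish, carriers could have two working copies, and their healthy spines would say nothing about living with one.

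The expected fragments and mixed peak do not demonstrate replacement. Measure the locus by quantitative or digital PCR, calculating copies as 2 × (target/reference in carriers) ÷ (target/reference in wild type). Two supports replacement, whereas three indicates an extra copy. Alternatively, cross carriers to a deletion of the assayed region, and confirm that knock-in/deletion embryos lack normal sequence before interpreting the skeletons.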